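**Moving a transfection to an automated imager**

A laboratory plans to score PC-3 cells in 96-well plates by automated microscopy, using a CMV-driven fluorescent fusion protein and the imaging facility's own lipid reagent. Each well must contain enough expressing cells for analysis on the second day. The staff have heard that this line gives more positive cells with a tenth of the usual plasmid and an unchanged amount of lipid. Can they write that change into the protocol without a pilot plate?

They should run the pilot. The improvement, from roughly four positive cells in ten to seven in ten, is established for PC-3 cells receiving an EF1α-driven GFP plasmid with Lipofectamine LTX, one to two days after transfection. The imaging assay keeps the cells but changes the reagent and construct. Moreover, the known gain concerns how many cells are positive, whereas an imager also needs each cell to be sufficiently bright.

Simply retaining the standard dose would be a poor alternative. PC-3 cells respond strongly to foreign DNA, and a conventional load can leave fewer of them expressing. Reduced activation of innate defenses is the likely reason that less DNA helps, although the higher lipid-to-DNA ratio could itself improve delivery. Keeping the lipid constant accommodates both explanations.

One plate is enough for the check.

1. Seed the cells in the plate type and at the density intended for the assay.
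2. Choose the standard DNA dose for that format, one quarter of it and one tenth of it. These correspond to 1, 0.25 and 0.1 µg in a 24-well plate.
3. Combine every dose with the full lipid volume normally used for one well of a 96-well plate. Prepare the mixtures separately, because diluting finished complexes would reduce the lipid along with the DNA.
4. Add no empty vector or carrier. Filler restores the original load and ratio, and so may erase the advantage.
5. Apply the complexes to replicate wells, reserving untransfected wells for background.
6. Image on the second day with the intended exposure settings, and record percent positive, brightness and viable cell count.

A low dose is the most promising candidate. The laboratory should commit its assay plates to the dose that leaves the most viable cells bright enough for the software to analyze.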